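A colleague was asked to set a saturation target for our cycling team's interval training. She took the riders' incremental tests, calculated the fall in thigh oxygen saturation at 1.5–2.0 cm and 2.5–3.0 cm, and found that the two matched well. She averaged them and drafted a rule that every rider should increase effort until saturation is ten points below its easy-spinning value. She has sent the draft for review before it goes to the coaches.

The shared target assumes that ten measured points mean the same thing in every thigh. Matching pairs cannot establish this. The distance slope removes most of pigment's effect, but fat lies within both sampled volumes and responds less to exercise. A rider with a few extra millimeters could be pushed harder to reach the same number.

Before releasing the rule, she should measure everyone's adipose thickness at the probe site. For each pair, she should plot the fall from easy spinning to exhaustion and fit fall = a + b × thickness, with a confidence interval for b. A negative slope supports dilution, subject to checking sex and fitness. A flat slope in one lean team leaves the matter open.

She should also compare total hemoglobin (HbT, oxygenated plus deoxygenated) using 100 × (HbT_long − HbT_short)/HbT_short. A positive result suggests layering.

If falls track thickness, they are probably attenuated, and she should drop the common target. The evidence is too limited to supply a per-millimeter correction that would rescue it.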